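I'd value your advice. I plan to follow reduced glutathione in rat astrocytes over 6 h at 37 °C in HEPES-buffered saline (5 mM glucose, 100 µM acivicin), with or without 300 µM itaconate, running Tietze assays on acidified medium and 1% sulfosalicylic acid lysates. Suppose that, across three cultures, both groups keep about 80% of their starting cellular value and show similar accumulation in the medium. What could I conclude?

Let's imagine we report that itaconate leaves reduced glutathione unchanged, and we turn out to be wrong despite good standards and matching cultures. Working backwards, we reach the Tietze reaction. Its glutathione reductase recycles GSSG, so we measure GSH plus twice GSSG, and oxidation alone would be invisible.

How much oxidation would we need? For the cellular reading to be mostly disulfide, over half the pool would have to stay oxidised. Healthy astrocytes typically hold only a few percent or less in that form, and our 5 mM glucose supports the NADPH supply that keeps it there. We have added no oxidant, and itaconate is a weak electrophile that does not redox cycle. Astrocytes also export GSSG when it builds up, so sustained oxidation should give us greater cellular loss and extra accumulation in the medium. We see neither with itaconate, making substantial hidden oxidation unlikely. Exported GSH can autoxidise over six hours, but the assay still counts it, so we simply call the medium value total glutathione.

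Could we instead have missed consumption because the cells replaced what they lost? Conjugates would escape the assay, but our saline supplies no amino acids, and acivicin blocks salvage through gamma-glutamyl transpeptidase. There is little scope for enough extra synthesis to conceal a large loss. We can also check whether the medium accounts for most of the missing 20%, as ordinary export would predict.

So we can conclude that 300 µM extracellular itaconate has no detectable effect on cellular glutathione or its release over 6 h under these conditions. We should report the values as total glutathione, while reasonably treating the cellular pool as predominantly reduced. We would need a separate GSSG measurement only to claim an unchanged redox ratio, and evidence of uptake to extend the conclusion to intracellular itaconate.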